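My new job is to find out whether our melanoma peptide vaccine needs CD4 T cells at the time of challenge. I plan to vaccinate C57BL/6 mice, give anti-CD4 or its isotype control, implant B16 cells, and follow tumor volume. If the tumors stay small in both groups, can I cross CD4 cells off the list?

I can't yet. Anti-CD4 appears to slow MOPC315 myeloma in vaccinated BALB/c mice, and such slowing could cancel out lost protection. It isn't established for B16, so I need unvaccinated, challenged mice on anti-CD4 or isotype, side by side on my schedule. If anti-CD4 slows those tumors, I'll try giving naive mice T cells from vaccinated donors, with or without the CD4 subset, before an antibody-free challenge. That may not work, so I'll pilot it. Until I've excluded an offsetting antibody effect, I'll record the CD4 role as undetermined.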